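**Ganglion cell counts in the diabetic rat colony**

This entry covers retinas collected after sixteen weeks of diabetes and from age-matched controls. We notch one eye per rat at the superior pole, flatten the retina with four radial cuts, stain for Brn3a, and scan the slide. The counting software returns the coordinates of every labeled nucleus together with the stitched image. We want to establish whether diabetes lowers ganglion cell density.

Base the comparison on the anatomical region that survives in every retina. Dissection removes an unpredictable amount of the periphery, where cells are scarce. Even flawless counting then gives too high a whole-mount density and too low a total. If diabetic tissue loses more edge, real cell loss can be hidden.

1. Locate the optic disc and trace the tissue, leaving out the cuts. Use one scale so that distances match between animals.
2. Give each tissue pixel a distance from the disc and an angle from the notch, because these landmarks do not depend on the trimmed edge.
3. Close the cuts digitally, since their differing positions would waste overlap. Sort pixels into thin concentric rings, order each ring by angle, remove the empty pixels within cuts, and lay each ring out as a centered row. Carry the counts along. Leave holes and folds in place as missing data, because they occupy real retinal territory.
4. Align the masks from both groups at the disc. Their intersection is the region to measure, and their union approximates an intact retina.
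5. Divide each retina's cells within the intersection by its area. Analyze one value per rat, since the animal is the experimental unit.
6. Subtract each mount's area from the union area and compare groups to reveal unequal loss. Inspect the margins too, because small eyes and shrinkage also reduce area.
7. Report whole-mount and shared-region densities together. A gap that narrows after restriction suggests that coverage contributed to it.
8. Subtract the mean control density map from each animal's map, because averages can obscure consistent local deficits.

If notches are unreadable, approximate the region with the largest disc-centered radius preserved in all mounts. Either way, draw no conclusions about the excluded periphery. The usual size of this bias is not well established, so use step 7 to judge it in each cohort.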